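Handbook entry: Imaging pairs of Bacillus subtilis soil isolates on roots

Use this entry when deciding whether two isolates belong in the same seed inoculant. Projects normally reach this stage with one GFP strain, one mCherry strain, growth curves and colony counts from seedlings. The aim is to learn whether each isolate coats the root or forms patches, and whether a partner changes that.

1. Make both colors of each isolate. A construct can alter one background alone, as an mCherry construct can by clumping one Streptococcus mutans isolate but not another. How often this happens is unknown.

2. Image all four strains singly beside their unlabeled parents, using a shared counterstain in a third color. Equal growth and biomass can conceal different architectures.

3. Pair only strains whose coverage, clump size and thickness match the parent's within replicate variation, changing the reporter or vector if necessary. Otherwise, you may credit the isolate with patches caused by its construct.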